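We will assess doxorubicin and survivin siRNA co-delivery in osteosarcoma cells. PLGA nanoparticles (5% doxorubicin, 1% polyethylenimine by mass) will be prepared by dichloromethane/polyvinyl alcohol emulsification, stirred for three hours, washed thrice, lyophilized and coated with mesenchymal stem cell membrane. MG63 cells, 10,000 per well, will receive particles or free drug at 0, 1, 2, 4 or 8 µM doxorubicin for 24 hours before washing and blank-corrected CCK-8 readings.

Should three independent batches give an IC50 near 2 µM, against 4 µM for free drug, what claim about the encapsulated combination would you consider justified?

My first thought is whether the carrier could kill enough cells to halve the IC50. Polyethylenimine damages membranes as well as binding RNA, so I need its dose. Doxorubicin at 2 µM is about 1.1 µg/mL, which at 5% loading means 22 µg/mL of particles and 0.22 µg/mL of polyethylenimine. Even the top dose supplies under 1 µg/mL, whereas toxicity generally takes several µg/mL or more of free polymer. Dichloromethane should be largely removed by stirring, washing and lyophilization, and residual polyvinyl alcohol, PLGA and membrane are unlikely to be toxic at these amounts. So little PLGA will not acidify buffered medium in a day either.

Could something distort the readout? Doxorubicin absorbs near 450 nm and particles scatter light, but washing and blank correction should leave little of either against the formazan signal. Washing also removes detached cells, as it does in both arms. CCK-8 measures reducing activity, though, so I would read a fall as fewer or less active cells, without assuming apoptosis.

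Then I ask what the siRNA can be credited with. Encapsulation changes how doxorubicin enters cells and is released, which could by itself produce a twofold shift. Survivin depletion may begin within 24 hours, but this comparison changes delivery and adds siRNA together, so it cannot separate them. That limits the explanation while leaving the potency comparison intact.

I would consider it justified to say that the complete formulation is about twice as potent as free doxorubicin, per unit of drug, at reducing MG63 metabolic viability after 24 hours, with doses based on the finished particles' drug content. I would not expect carrier toxicity or residues to explain that. To claim a survivin contribution, I would need matched doxorubicin particles carrying scrambled siRNA and evidence of knockdown, and synergy would also require dose responses for each encapsulated agent alone.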